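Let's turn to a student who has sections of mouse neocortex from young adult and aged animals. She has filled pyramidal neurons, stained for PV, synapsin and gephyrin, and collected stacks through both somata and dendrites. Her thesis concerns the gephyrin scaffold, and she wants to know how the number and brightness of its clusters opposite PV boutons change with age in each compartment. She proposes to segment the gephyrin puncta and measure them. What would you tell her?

I would tell her to go ahead. You may remember that gephyrin causes trouble when it stands in for all PV synapses. More of them lack detectable gephyrin on the soma than on dendrites, so the somatic share of the input looks too small. But listen to her question. She is asking about the scaffold itself. If somata have fewer detectable clusters, that is part of what she set out to measure.

So she does the ordinary analysis. She stains both age groups together and holds the microscope settings constant, avoiding saturation. She segments gephyrin against background in three dimensions, keeping clusters at the filled cell's surface that face a synapsin-positive PV bouton. For each compartment, she records clusters per unit membrane area and their background-subtracted intensity. She shifts one channel to estimate coincidental pairings, and she moves her threshold up and down, because dim clusters are easily lost. Then she compares ages with the animal as her unit, and labels her graphs as detectable gephyrin clusters at PV boutons.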